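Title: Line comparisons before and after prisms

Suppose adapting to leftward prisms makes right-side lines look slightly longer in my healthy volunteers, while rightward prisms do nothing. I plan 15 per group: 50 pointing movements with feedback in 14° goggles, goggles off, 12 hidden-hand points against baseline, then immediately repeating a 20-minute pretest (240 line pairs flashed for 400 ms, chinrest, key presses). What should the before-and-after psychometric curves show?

The leftward-prism group's curve should slide sideways, while the rightward group's two curves should overlap. If you plot the proportion of "right longer" responses against right-minus-left length, the leftward group's post-test curve will lie slightly to the left of its pretest curve, because a physically shorter right line now looks equal to the left one. Equal pairs will be called "right longer" more often, with little change in slope. Any initial tendency to overestimate the left line will shrink or reverse. Hidden-hand pointing should shift in both groups, by roughly several degrees, rightward after leftward prisms and leftward after rightward prisms.

Could adaptation from just 50 movements fade before a 20-minute test is over? To erase the shift, it would have to disappear early, since the curve pools all 240 trials. What removes adaptation quickly is reaching while seeing the hand miss, and your procedure gives almost no opportunity for that. The 12 check movements are made with the hand hidden, and participants then sit in a chinrest pressing keys. Passive decay is much slower, and 50 movements at 14° is an ordinary dose for establishing an aftereffect. Some fading may make the average shift smaller than it was in the first minutes, but it is unlikely to abolish it or change its direction.

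The straightforward expectation therefore holds. You should see a small shift in the point of subjective equality after leftward prisms and essentially none after rightward prisms, even though both groups adapted. Individual curves will be noisy, so fit each person separately and compare the before-to-after changes between groups, with the precision of that comparison depending on how consistent your 15 volunteers per group are.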